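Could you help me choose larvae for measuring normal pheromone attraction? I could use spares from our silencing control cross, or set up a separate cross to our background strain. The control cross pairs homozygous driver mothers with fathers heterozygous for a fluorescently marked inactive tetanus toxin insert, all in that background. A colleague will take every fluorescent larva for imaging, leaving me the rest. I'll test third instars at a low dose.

Borrowing a control from another experiment can mean borrowing a hidden treatment, which shifts whatever you call normal. With inactive tetanus toxin, expression alone can weaken attraction, giving scores between those of non-expressing and silenced larvae.

For that to happen, however, the animals must contain the protein. Your colleague is removing all those that inherited the insert, and the mothers have no toxin gene from which to supply the egg. Your larvae carry only the driver, just as those from the separate cross would.

Use the spares. Score their time on pheromone minus their time on the control area, divide by total time, and report the mean across plates as your normal attraction.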